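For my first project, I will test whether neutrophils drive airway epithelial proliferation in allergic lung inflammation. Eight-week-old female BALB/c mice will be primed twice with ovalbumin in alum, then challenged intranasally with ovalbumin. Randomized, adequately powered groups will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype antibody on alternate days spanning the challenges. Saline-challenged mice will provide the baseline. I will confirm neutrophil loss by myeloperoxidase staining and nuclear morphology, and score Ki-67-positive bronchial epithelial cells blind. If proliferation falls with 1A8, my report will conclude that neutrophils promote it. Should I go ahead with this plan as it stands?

Your conclusion requires that 1A8 removes neutrophils and that nothing else it does explains the fall in proliferation. The first part is well covered. Bound antibody can mask Ly6G and make depletion look complete by flow cytometry, but myeloperoxidase and nuclear morphology avoid that trap. They should also reveal any rebound of young neutrophils at harvest. The isotype group controls for injecting rat immunoglobulin, while randomization and blind scoring deal with the main sources of bias.

Specificity needs more thought. Using 1A8 avoids the Ly6C cross-reactivity of anti-Gr-1, so broad monocyte depletion is unlikely. However, ovalbumin and alum in BALB/c mice produce inflammation dominated by eosinophils, which can themselves injure epithelium and supply growth factors. I recall that a subset of mouse eosinophils expresses Ly6G under allergic or IL-5-rich conditions, although I am unsure whether your dose would remove many of them. If it did, you would see fewer neutrophils and fewer Ki-67-positive cells, exactly as predicted, while crediting the wrong cell. Neither the isotype control nor confirmation of neutrophil loss would expose this.

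Fortunately, you can check in the same animals. Count eosinophils blind on adjacent lung sections, using major basic protein or Congo red staining. If their numbers are preserved, a fall in proliferation reasonably supports a role for neutrophils. If they fall too, either the antibody removed them directly or neutrophils were helping to recruit them, and this experiment cannot separate those explanations. You could then report only that 1A8 treatment reduces proliferation.

Go ahead with the animal design, but add the eosinophil count and make your conclusion conditional on it. Without it, there is a plausible risk of attributing an eosinophil effect to neutrophils.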